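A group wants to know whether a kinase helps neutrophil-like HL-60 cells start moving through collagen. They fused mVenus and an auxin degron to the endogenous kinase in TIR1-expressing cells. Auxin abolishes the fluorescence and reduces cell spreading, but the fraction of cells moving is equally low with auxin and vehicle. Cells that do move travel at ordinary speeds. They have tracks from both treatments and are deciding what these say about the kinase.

The vehicle cells rarely move, and their kinase already carries mVenus. That matters because both treatments share any damage done by the fusion.

Let a be native kinase activity and f(a) the moving fraction it supports. Tagging retains a proportion t of that activity, and degradation leaves a proportion r of the remainder. The untreated parent gives P = f(a), vehicle gives V = f(ta), and auxin gives I = f(rta).

Suppose starting to move requires high activity, so that f stays near a floor below some threshold. If ta is already below that threshold, V and I are nearly equal however small r becomes. Spreading may need less activity and still respond to auxin. Normal speed is no reassurance either, since it describes only the cells that started.

Define the tagging cost as C = 1 − V/P and the depletion effect as D = 1 − I/V. Then I/P = (1 − C)(1 − D). For a given depleted level, a larger C forces a smaller D. The design must therefore keep t near one, which leads to these steps.

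1. Track the parent and the existing line together in collagen, with and without auxin. Keep the line if V matches P and the parent ignores auxin.
2. If V is well below P, withhold any claim of dispensability. Rebuild with only a linker, a minimal degron and HA, the better default when the kinase need not be imaged live.
3. Enrich by sorting on transient fluorescent Cas9, then clone and genotype.
4. Set the treatment time from an HA immunoblot time course.
5. Repeat all four conditions in at least three biological replicates, score the fraction moving, and report C and D.

Evidence that size itself causes such damage is thin, and small tags can also impair a protein. If C stays large, relocate the tag or use an independent perturbation.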